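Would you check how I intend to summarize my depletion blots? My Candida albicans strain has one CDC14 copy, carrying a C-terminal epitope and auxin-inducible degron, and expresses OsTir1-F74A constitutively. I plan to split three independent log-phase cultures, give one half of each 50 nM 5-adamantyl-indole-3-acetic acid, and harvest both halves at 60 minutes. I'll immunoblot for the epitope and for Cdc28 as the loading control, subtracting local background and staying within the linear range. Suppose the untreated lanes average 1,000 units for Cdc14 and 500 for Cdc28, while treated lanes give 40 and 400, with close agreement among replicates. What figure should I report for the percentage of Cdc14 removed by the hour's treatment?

Let's put the ratios up first. Untreated, we have 1,000 over 500, which is 2.0. Treated, we have 40 over 400, which is 0.10. Before turning those into a percentage, we should ask whether the method's assumptions carry over to these cells.

Auxin degrons were established largely in budding yeast and vertebrate cells, and they rely on Tir1 working with the host's SCF machinery while sparing the target until ligand arrives. The large drop shows that the machinery works in your Candida strain. Could OsTir1 already be removing Cdc14 in the untreated half? Some basal turnover is possible, although F74 variants generally show little. More importantly, we are asking what the hour's treatment removed relative to the same strain without treatment. Any basal loss is already part of that baseline, so it would matter for a comparison with wild-type abundance but leaves this figure intact.

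Normalization also assumes that the reference protein is unaffected by treatment. Losing Cdc14 can disturb the cell cycle, so we might wonder about Cdc28 falling from 500 to 400. But Cdc28, in Candida as in budding yeast, is regulated mainly through cyclins and phosphorylation, with fairly steady abundance. A loading or recovery difference is more plausible. Even if that whole decrease were biological, we would get 96% from the raw Cdc14 signals, just one point away from the normalized answer.

So we divide 0.10 by 2.0 and get 0.05 remaining. Report about 95% depletion of Cdc14 after 60 minutes, normalized to Cdc28 and relative to the matched untreated control, which is a twentyfold reduction. For the final summary, we calculate that percentage within each split culture and give the mean and spread of the three values.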